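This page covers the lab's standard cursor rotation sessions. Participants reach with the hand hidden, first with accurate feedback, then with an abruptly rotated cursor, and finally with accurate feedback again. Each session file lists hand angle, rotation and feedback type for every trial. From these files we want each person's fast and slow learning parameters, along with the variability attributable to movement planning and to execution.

1. Set planning variance to s² for the slow state and s² + κ²x_f² for the fast state x_f. Scatter rises during early learning, and a constant-noise model absorbs this by overstating execution noise and understating planning noise.
2. Maximize each person's Kalman-filter likelihood, replacing x_f² with its squared predicted mean plus variance. Include execution noise, with variance σ², in the state update too, because people correct their own slips.
3. Refit with κ = 0, using execution variance σ² and then σ² + λ²(previous error)². Large errors might also explain the extra scatter. Record AIC, but expect small differences.
4. Subtract the noise-free model trajectory from the data. Avoid filter innovations, since filtering removes the serial dependence you need.
5. Average 21-trial moving variance and lag-one autocovariance across people, and process each model's simulations identically. This is the clearest check: lingering planning noise lifts early autocovariance, while corrected execution noise depresses it. Always run it, because support for scaling is limited to healthy adults and 45° rotations.
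6. If scaling wins, report the parameters and trial-averaged fast planning variance. A single planning percentage would hide its changing share.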